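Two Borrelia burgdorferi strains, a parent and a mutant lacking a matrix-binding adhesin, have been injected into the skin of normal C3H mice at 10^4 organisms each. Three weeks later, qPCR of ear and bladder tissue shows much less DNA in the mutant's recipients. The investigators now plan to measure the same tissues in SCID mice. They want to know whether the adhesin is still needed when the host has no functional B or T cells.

Suppose a tissue holds at most K spirochetes. Let u be the burden the parent would reach without crowding, as a multiple of K, and let the mutant be r times worse for reasons unrelated to adaptive immunity. A simple saturating model gives:

Parent burden = Ku/(1 + u).

Mutant burden = Ku/(r + u).

Their ratio is therefore (r + u)/(1 + u). It approaches r when u is small, but approaches one when u greatly exceeds r. Both a larger inoculum and a more permissive host raise u. Reusing 10^4 in SCID mice can thus erase the visible difference while r stays unchanged, falsely suggesting immune evasion.

Saturation is a plausible but unproven mechanism, and data on the dose effect are scant. The practical check is to reduce u, so first pilot both strains in SCID mice at 10^3 as well as 10^4.

Too small an inoculum will fail for both strains. Choose one that separates them while giving dependable parent infection comfortably above the detection limit, or report the tested range if none does. Because selecting a dose can favor chance differences, verify it in about ten fresh mice per group, with a complemented mutant, and disclose every dose.

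The ratio varies with inoculum, so measuring immunity's contribution requires the same doses in both hosts. Calculate G = mean log10 parent burden − mean log10 mutant burden. At each dose, test G(normal) − G(SCID), the strain-by-host interaction. Where the mutant is undetectable, G is only a minimum.

A defect independent of adaptive immunity can also appear early. Sample the injection site in normal mice around day three, then test later sera, where absent antibodies suggest infection never became established.

A confirmed SCID gap means the adhesin matters without adaptive immunity, although it could also assist evasion. The case for immune dependence needs equivalence near the parent's infectious threshold, plus a defect in normal mice that develops with the adaptive response.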